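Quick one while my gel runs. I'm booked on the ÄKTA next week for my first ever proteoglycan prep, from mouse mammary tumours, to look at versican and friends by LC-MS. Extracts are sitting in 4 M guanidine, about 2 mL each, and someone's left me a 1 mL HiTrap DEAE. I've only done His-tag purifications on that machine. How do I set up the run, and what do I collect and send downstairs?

Get the guanidine out first, because proteoglycans won't bind DEAE in that much salt. Make buffer A with fresh 7 M urea, 50 mM sodium acetate and 0.15 M NaCl, pH 6, and buffer B the same with 1.5 M NaCl. Dialyse the extracts cold against 100 volumes of A with protease inhibitors, changing it three times, until the conductivity matches A. Spin hard, avoid the fat layer, and save 5% as input. Shear any stringy DNA with a needle before filtering at 0.45 µm.

Run at room temperature so the urea stays dissolved, at 1 mL/min, with the pressure alarm set to the column's limit. Wash with 5 mL B, equilibrate with 10 mL A, and load at 0.5 mL/min. Wash with 10 mL A, then 10 mL of 7% B (about 0.25 M salt), and elute with 8 mL of 100% B, collecting 1 mL fractions. A step gives you one concentrated pool per tumour, so use a 20 mL gradient only if you need cleaner fractions. Clean between tumours with 2 M NaCl and 0.5 M NaOH, and flush the system with water afterwards.

Unlike a His prep, you can't pool by UV, since proteoglycans absorb weakly and a big late peak is often nucleic acid. Use a DMMB assay on diluted fractions or a versican dot blot, and expect most material in the first few millilitres. Keep the flow-through and washes. Versican there usually means leftover guanidine or overloading, so dialyse again or load less, although cleaved fragments without chains can run through or elute early. These include versikine, which carries the N-terminal G1 domain, so G1 peptides can be weaker after enrichment, especially in a gradient's late peak.

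Exchange the pool into 50 mM Tris, 50 mM acetate, pH 8, on a 10 kDa filter, and treat with 0.1 U protease-free chondroitinase ABC for four hours at 37 °C. Send about 10 to 20 µg of protein, frozen, for reduction, alkylation and trypsin digestion, and tell the facility about the buffer and added enzyme. Put your least precious extract through first. How much G1 your pool keeps depends on the tumours and buffers, so send that extract's input too, treated identically, and compare G1 and C-terminal G3 peptides separately. If the pool loses G1, measure total G1 in the inputs.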